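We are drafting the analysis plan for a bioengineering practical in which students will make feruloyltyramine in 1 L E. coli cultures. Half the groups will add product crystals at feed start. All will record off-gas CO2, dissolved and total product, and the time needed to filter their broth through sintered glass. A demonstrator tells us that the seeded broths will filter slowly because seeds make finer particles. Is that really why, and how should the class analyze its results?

Finer particles are only a possible explanation. Seeded broth is expected to clog more readily, but the cause has not been shown, and cell debris or broth age could be responsible instead. In that case, filtering promptly would matter more than omitting seeds.

Each seeded culture will therefore be paired with an unseeded one, started and harvested together. Students will immediately time equal volumes through identical 16–40 µm filters. Broth held over to a later class will be excluded, because more than a couple of days at 4 °C can impair filtration. Reports will treat a slower time as a difference in filtration, without presenting it as a measurement of particle size.

Titer will be measured by HPLC of whole broth diluted in 0.1 M CAPS at pH 11, less any added seed. Students should expect seeds to remove the dissolved product spike without preventing the CO2 dip or improving titer.

If both broths clog, the class will test earlier harvest or another separation. It will recommend seeds only if both filter well and seeding raises the titer, and will otherwise recommend fresh, unseeded broth.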